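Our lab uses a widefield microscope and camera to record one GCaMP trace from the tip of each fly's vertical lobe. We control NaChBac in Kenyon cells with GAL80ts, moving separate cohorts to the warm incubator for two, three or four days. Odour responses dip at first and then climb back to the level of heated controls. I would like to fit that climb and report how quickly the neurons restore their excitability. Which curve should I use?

Any such fit could report a recovery of excitability that never happened. With NaChBac in Kenyon cells, lobe calcium can come back while firing stays nearly absent, probably because slow depolarisations and local compensation sustain calcium entry. A camera is as vulnerable to this as a two-photon microscope.

Build the time course from spikes. At each duration, especially any you will use for behaviour, patch around ten cell bodies in living flies, plus as many from equally heated controls lacking NaChBac. Keep cells near −60 mV and step for one second from −40 to +100 pA, in 10 pA increments. Tally brief spikes separately from plateaus exceeding 100 ms. Claim recovery only if spike rate at matched current returns towards control values. Evidence on adult-only spiking comes from auxin induction, so these recordings also check that it carries over to heat.

Failing that, borrow a microscope that resolves somata and average their odour-evoked ΔF/F, keeping every cell. Persistently weak somatic responses would argue against recovery.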